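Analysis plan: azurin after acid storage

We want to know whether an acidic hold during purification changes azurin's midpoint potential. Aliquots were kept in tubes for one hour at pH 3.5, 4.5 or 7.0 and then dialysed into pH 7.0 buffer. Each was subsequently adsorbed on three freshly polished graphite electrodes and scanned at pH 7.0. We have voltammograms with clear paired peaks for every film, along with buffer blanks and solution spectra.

The standard comparison applies. Acid becomes a special concern when a protein meets it on an electrode, where it can be permanently inactivated at a pH it tolerates in solution. These aliquots met acid only in tubes and were neutral before touching graphite, so that concern does not arise.

We will subtract baselines and calculate each midpoint as the average of the anodic and cathodic peak potentials. We will then report each treatment's mean difference from the pH 7.0 aliquot, together with the spread among electrodes.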